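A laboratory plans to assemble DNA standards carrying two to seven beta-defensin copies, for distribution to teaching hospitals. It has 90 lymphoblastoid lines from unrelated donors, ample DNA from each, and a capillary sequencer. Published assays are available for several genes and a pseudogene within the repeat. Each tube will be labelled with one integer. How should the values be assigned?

The labels require a complete count of sequences that need not be identical. Whenever counting depends on copying, members that copy badly are underrepresented, and repetition reproduces the shortfall. In plant transposon mapping, the two ends of one insertion can yield very different numbers of reads, probably because their sequences affect amplification and alignment. A real end can go unseen despite deep sequencing.

The tempting choice here is one paralog ratio test, which amplifies the repeat and a reference with a single primer pair. It counts only amplifiable copies. A variant beneath a primer, particularly likely in a pseudogene, can remove one entirely. A four-copy line then sits in the centre of the three-copy cluster and looks like an ideal standard, passing its wrong label to every hospital.

Assign values by multiplex ligation-dependent probe amplification, or by about three ratio tests with non-overlapping primer sites and different reference loci, preferably in functional genes. Test even the best-clustered lines. Tabulate signed differences before averaging, and investigate any line that reads consistently one lower in one assay. Distribute only lines on which independent markers agree. Until then, record a single-test call of three as "3 detected, 4 not excluded".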